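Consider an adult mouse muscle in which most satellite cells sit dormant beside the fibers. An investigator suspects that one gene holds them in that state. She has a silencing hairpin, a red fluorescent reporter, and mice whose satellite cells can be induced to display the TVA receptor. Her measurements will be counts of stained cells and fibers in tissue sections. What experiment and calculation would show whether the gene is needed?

Such counts arise because a marked satellite cell can remain resting, activate and express MyoD, or fuse and pass its reporter to a fiber. Injury drives the last two outcomes regardless of the gene, so marking must leave muscle intact.

That seems to exclude division-favoring RCAS. However, only a scorable sample needs infection, and repeated intravenous delivery can supply one. Therefore, three days after tamoxifen, start three daily tail-vein injections of concentrated RCASBP(A) bearing mCherry and targeting or scrambled shRNA. Fix muscle three weeks after the last.

Across each mouse's whole sections, count S labeled single cells, M of them MyoD+, and F labeled fibers. All three scale roughly with infection, so ratios largely cancel it. M/S measures current activation, while F/S reflects fusion, provided fibers were unlabeled at 72 hours. Controls should give M/S below 0.05, with over 95% of S expressing Pax7. Higher ratios after knockdown imply that marked cells lost quiescence.

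The delivery premise has limited support and mixed results across laboratories. Test it by measuring the marked fraction of Pax7+ cells, with TVA-free controls and EdU during dosing.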